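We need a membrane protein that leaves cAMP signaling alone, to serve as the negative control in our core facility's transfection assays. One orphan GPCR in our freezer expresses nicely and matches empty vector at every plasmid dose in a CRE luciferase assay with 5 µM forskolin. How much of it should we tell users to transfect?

Readings like yours arise either when a receptor does nothing detectable or when its Gs and Gi activities offset each other, even with reporter range to spare. That balance depends on background cyclase activity, so your control could shift in someone else's cells.

Before recommending any amount, titrate it at 0, 5 and 50 µM forskolin, dividing by matched vector. Then block Gi/o with pertussis toxin to reveal stimulation, and separately use forskolin-responsive Gαs/olf knockout cells to reveal suppression. Adopt it only if it stays flat throughout while known receptors respond.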